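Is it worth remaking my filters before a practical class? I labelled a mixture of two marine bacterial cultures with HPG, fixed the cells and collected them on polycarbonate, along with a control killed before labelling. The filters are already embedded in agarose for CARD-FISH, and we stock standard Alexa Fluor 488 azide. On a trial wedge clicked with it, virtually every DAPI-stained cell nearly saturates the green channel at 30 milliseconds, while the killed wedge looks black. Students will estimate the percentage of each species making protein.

Keep your embedded filters, use the azide you have and image directly on the membrane.

Those choices cause trouble when cells contain very little label, as in deep-ocean water. Agarose applied before clicking and the membrane itself both raise background, while standard azide attaches less efficiently than picolyl azide. Faint cells then fall below the threshold. Such samples call for clicking unembedded filters with picolyl azide and transferring the cells to gelatine-coated slides.

Your trial wedge rules that problem out. Virtually all the cells are already bright at 30 milliseconds, with a dark control, so there is no sizeable hidden population to recover. Transfer would only add work and a chance of losing cells.

1. Cut wedges from the labelled and killed filters, and treat them identically.
2. Make fresh copper click mixture with the same standard azide concentration as in your trial. Incubate each wedge in 300 µl for 30 minutes at room temperature in the dark.
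3. Wash three times in about 20 ml of ultrapure water and dry for 10 minutes at 37 °C.
4. Permeabilise and hybridise by your normal CARD-FISH procedure, choosing a tyramide colour distinct from the green click dye. Run one wedge through before the class to confirm that cells and signal survive.
5. Counterstain with DAPI and mount the wedges on slides.
6. Choose one green exposure for all samples and controls. Shorten your present setting slightly if any cells saturate.
7. Photograph at least 800 DAPI-stained cells per replicate. Set the HPG threshold so that fewer than 2% of killed cells pass, and disregard green spots without DAPI.
8. For each species, divide the number of probe-positive cells that also show HPG by the total number of probe-positive cells, and multiply by 100.

Given your trial, the students should find that nearly all the cells are active.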